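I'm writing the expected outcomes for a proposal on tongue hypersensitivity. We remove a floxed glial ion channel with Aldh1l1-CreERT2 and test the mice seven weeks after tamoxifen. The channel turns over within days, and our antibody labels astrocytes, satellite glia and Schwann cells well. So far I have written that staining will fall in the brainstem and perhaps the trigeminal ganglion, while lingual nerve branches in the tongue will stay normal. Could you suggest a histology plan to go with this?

Change your last prediction to reduced staining in the tongue's nerves. The driver's reach does not end at the ganglion. S100-positive Schwann cells in tongue contain Aldh1l1, this line can deplete a floxed protein there, and seven weeks is ample time for your channel to disappear from recombined cells. Avoid promising a percentage, since the evidence is narrow and the marker overlap comes from tumor-bearing tissue.

Begin with Aldh1l1 and S100 double labeling under your own conditions, ideally adding a Cre reporter count among SOX10-positive nerve cells. Next, locate the branches by S100 so that depleted ones are included. Quantify glial channel signal above background, and compare per-mouse means against Cre-negative littermates that also received tamoxifen. Incomplete loss is reasonable, because some cells escape recombination and any axonal or vascular channel remains. Should you see no difference, check induction in brainstem and recombination in nerve before concluding anything.

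Finally, budget for a local manipulation or second driver. Altered sensitivity could originate in Schwann cells, satellite glia, astrocytes or other Aldh1l1-expressing tissue.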